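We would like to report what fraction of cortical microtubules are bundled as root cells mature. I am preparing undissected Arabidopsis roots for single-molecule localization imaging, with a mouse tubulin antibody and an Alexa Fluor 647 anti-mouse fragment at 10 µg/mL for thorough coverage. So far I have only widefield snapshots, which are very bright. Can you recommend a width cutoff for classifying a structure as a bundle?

A cutoff applied to that preparation could score blurred single microtubules as bundles. Abundant dye in an intact root raises background and makes flashes overlap, sometimes preventing reconstruction altogether.

First stain a secondary series spanning 0.02-0.4 µg/mL, always using about 1 µg/mL primary. Favor the finest precision before filaments start breaking up, often at 0.04-0.1 µg/mL. Success with this varies among groups, so check that your lone microtubules come out continuous and roughly 50-60 nm across. Set the bundle cutoff above their measured width distribution.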